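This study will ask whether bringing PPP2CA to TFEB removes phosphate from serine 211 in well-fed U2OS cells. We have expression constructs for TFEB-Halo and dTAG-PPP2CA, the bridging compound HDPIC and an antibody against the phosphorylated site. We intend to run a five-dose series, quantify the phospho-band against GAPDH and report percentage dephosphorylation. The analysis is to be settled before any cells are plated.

The constructs and the endpoint both need to change. In U2OS cells carrying this pair of fusions, HDPIC lowers TFEB-Halo abundance as the dose rises, without producing the faster migration that marks dephosphorylation. PhosTAC7 does the same. Less TFEB means less phospho-signal, so a curve normalised to GAPDH could fall even if the phosphorylated fraction stayed constant. We will therefore proceed as follows.

1. We will build TFEB-dTAG and bromoTAG-PPP2CA and bridge them with the non-covalent compound BDPIC. This is the most important change, because the pairing dephosphorylates overexpressed TFEB and outperforms both Halo bridges.

2. We will prepare matched cells in which the tagged PPP2CA carries the inactivating H118Q mutation.

3. Both sets of cells will receive vehicle or the BDPIC series, with 100 nM for two hours as the primary condition.

4. Every lysate will be probed for phospho-serine 211, total TFEB and GAPDH. The total measurement will take in all TFEB bands and any smear, so that protein which has moved is not counted as lost.

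5. For each sample, we will calculate R = phospho-signal / total TFEB. Percentage dephosphorylation will be 100 × (1 − R with compound / R with vehicle), using vehicle from the same cell line. Total TFEB relative to GAPDH will be reported separately as abundance.

6. We will also record whether TFEB migrates faster. The ratio will be calculated even for samples with no shift, since it can reveal changes that do not affect mobility.

We will attribute dephosphorylation to recruited PPP2CA only where the shift or the lower ratio requires both BDPIC and the active enzyme.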